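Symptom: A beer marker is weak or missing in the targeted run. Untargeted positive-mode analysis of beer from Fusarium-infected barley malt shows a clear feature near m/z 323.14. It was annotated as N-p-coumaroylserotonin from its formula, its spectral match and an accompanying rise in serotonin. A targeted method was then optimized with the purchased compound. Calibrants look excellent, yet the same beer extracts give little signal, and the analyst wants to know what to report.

Reporting "marker not detected" would confuse the absence of coumaroylserotonin with the absence of the marker. The standard fragments to coumaroyl at m/z 147.044, whereas the feature in this kind of beer can be an isomer that gives cinnamoyl at 131.050. Its extra oxygen lies on the amine half, so the formula is identical and the spectra can look broadly alike. A rise in serotonin is compatible with either compound.

1. Reopen the MS/MS spectrum from the beer itself, find the acyl ion, and subtract it from 323.139. Everything else depends on this step. An ion at 131.049 leaves 192.090, indicating cinnamoyl with oxygenated serotonin or an isomer. An ion at 147.044 leaves 176.095, indicating coumaroyl with serotonin. An ion at 163.039 leaves 160.100, indicating caffeoyl with tryptamine.
2. If you find cinnamoyl, make 323.1 → 131.05 the main transition and try 103.05 and 77.04 as qualifiers. Set collision energies using an extract of the affected beer.
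3. Leave 323.1 → 147.04 in the method during development so that the coumaroyl isomer remains visible.
4. Search for relatives with the same acyl group. Tentative cinnamoylserotonin, at 307.144, may elute slightly later. Look for the same cinnamoyl fragments and an amine ion at 177.103, formed by loss of 130.042.
5. Add authentic coumaroylserotonin to the extract. If it forms its own peak with a different acyl ion, the original annotation is excluded.
6. Verify that the new transitions coelute with the untargeted feature and respond more strongly than in uninfected control beer.
7. Name the compound as a putative oxygenated cinnamoyl-serotonin derivative. Give relative responses until a matching standard is available, because these fragments do not establish the amine's structure or oxygen positions.

This assignment has not been established across cultivars or fungal isolates. Other materials may contain real coumaroylserotonin, so repeat the first step whenever the matrix changes.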